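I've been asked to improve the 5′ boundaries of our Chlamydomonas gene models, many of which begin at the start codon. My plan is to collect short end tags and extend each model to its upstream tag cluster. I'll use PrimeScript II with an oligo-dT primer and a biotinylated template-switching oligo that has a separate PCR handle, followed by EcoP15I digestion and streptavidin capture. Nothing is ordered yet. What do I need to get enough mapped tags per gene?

These tags arise when EcoP15I cuts template-switched cDNA and beads collect the biotinylated ends. That tempts me to label just the switching oligo. Bench experience, though, says to expect an unmodified oligo-dT primer to contribute byproducts containing its own sequence, and those reads can't extend a gene model. Putting 5′ biotin-TEG on that primer suppresses them. Since poly(A) ends can then be captured too, I'll select 5′ tags by amplifying from the ligated adaptor and the switching oligo's handle. Both oligos get 5′ biotin-TEG, and I'll keep it through the first PCR.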